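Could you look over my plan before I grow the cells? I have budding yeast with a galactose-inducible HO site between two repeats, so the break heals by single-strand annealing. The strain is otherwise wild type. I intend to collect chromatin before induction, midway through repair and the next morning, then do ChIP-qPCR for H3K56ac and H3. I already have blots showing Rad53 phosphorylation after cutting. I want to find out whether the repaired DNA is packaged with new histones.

As planned, you would probably get a flat line and could wrongly conclude that no new histones arrived. ChIP sees only the acetylation that survives until fixation, and sirtuins appear to strip H3K56ac at the repaired site too fast for it to build up. Your Rad53 result is no safeguard. The checkpoint can downregulate Hst3, but you cannot rely on that after one repairable break.

The essential change is to split the culture and give one half 25 mM nicotinamide to inhibit sirtuins. Add it before reassembly starts, for example with the galactose, and keep it there until the last harvest.

Next, measure cutting and repair in both halves, and cluster your harvests around the appearance of the repair product. The signal fades even with inhibitor, so your morning sample could miss it entirely.

From each chromatin preparation, precipitate both H3K56ac and total H3. Amplify a site about 0.6 kb from the cut and an uncut control locus. Calculate R = (H3K56ac IP/input)/(H3 IP/input), and compare each value with the one before induction. Plot the loci separately, since nicotinamide can change acetylation across the genome. Repeat your Rad53 blots on both halves to see whether the drug alters the checkpoint.

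Deposition followed by fast removal predicts a passing rise at the break in treated cells, with nothing comparable in untreated cells or at the control locus. Judge assembly itself from the fall and recovery of total H3.

If the treated half stays flat too, check the drug's activity with a bulk H3K56ac immunoblot and the antibody with an rtt109 deletion. Consider also whether local transcription gives a baseline high enough to hide a small increase.

The evidence behind this advice is narrow, and rapid removal is inferred from the inhibitor's effect, with Hst3 and Hst4 only presumed responsible. Let your own time course establish the peak's height and timing.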